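Someone mapping accessible DNA with a tagging enzyme would naturally assume that one reaction temperature suits all nuclei. Yet raising it from 37 °C to 55 °C weakens the signal at gene starts in untreated nuclei and strengthens it in formaldehyde-fixed ones, possibly because crosslinks protect against heat. Identical treatment can handicap whichever sample it suits least.

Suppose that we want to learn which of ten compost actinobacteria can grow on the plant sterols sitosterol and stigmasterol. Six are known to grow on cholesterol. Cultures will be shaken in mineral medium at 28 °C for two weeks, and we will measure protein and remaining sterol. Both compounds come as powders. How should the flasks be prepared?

Any single recipe would impose one condition on candidates whose needs may differ, and those it suits poorly would look incapable. Here the strain–sterol pairs correspond to the nuclei, and the means of dispersing the powder to the temperature. A useful degrader could be discarded.

With cholesterol and testosterone, the solubilizer required depends on both strain and steroid. Some pairs need methyl-β-cyclodextrin, some need the surfactant tyloxapol, and others accept either or need neither. The cause is unknown, and neither water solubility nor growth on another steroid predicts the requirement. Whereas fixation suggests which temperature to favour, nothing comparable guides us here, even for the six cholesterol users.

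For plant sterols this remains a suspicion, so check it. Supply each pair with 0.5–1 mM sterol in three ways: without carrier, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol, at levels the strain tolerates. Match each with sterol-free and uninoculated controls. Accept reproducible net growth with sterol removal in any condition, and record a negative only after trying all three.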